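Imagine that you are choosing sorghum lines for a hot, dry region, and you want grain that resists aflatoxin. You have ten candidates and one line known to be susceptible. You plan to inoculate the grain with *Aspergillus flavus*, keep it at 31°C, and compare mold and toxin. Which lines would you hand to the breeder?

Before you answer, take a warning from maize. Kernels that resist at 31°C can match a susceptible landrace's aflatoxin at 35°C while still bearing few spores. That knowledge stops at one accession and one isolate, and sorghum may differ, so you check.

Incubate intact living grain of every line, including the susceptible one, at both temperatures, keeping everything else equal. Measure the toxin itself, because sparse spores can mislead you. Then hand over the lines whose toxin remains low at 35°C while the susceptible line's remains high.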